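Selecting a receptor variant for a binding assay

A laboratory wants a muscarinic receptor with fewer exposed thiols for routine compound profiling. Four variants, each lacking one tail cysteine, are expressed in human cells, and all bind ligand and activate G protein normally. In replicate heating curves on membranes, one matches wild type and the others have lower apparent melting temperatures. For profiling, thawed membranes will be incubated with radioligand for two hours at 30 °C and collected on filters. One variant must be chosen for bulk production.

Choose the variant that matches wild type. Membrane rankings can mislead when a receptor is destined for detergent, where losing a palmitoylated cysteine may carry a penalty that the bilayer concealed. Such projects call for comparing every functional candidate after purification. Here, the receptor remains in membranes throughout profiling, so the existing ranking applies directly. Incubate the selected membranes in assay buffer for two hours at 30 °C, divide their specific binding by that of a freshly thawed sample, and scale up if enough is retained for a reliable signal.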